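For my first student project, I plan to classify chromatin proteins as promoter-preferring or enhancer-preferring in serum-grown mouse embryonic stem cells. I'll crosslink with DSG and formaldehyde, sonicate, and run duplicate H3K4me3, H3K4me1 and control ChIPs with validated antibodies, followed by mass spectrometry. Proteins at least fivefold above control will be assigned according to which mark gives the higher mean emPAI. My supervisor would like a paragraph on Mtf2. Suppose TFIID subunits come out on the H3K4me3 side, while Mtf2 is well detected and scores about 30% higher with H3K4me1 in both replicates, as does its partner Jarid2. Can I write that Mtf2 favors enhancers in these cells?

To get from this result to enhancers, we need the 30% difference to be real, and we need the H3K4me1 chromatin carrying Mtf2 to come from enhancers. Since emPAI is a coarse measure based on peptide counts, 30% in duplicates is thin evidence. Still, Mtf2 is well detected, and validated antibodies and the fivefold cutoff deal reasonably with cross-reactivity and background, so let's grant the difference.

Now we ask where that chromatin comes from. H3K4me1 marks enhancers, but it also flanks active promoters and occurs at bivalent ones. Mtf2 helps recruit PRC2 to unmethylated CpG islands, which in serum-grown stem cells puts it largely at bivalent promoters. These carry modest H3K4me3, and their Polycomb domains can extend for kilobases through H3K4me1-marked nucleosomes.

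Suppose, then, that we put every Mtf2 molecule at a bivalent promoter and none at enhancers. Our H3K4me3 pull-down is dominated by strongly marked active promoters, which have little PRC2, so Mtf2 makes up a small share of it. Our H3K4me1 pull-down collects fragments from in and around bivalent promoters, with double crosslinking helping to retain their proteins. We could easily get 30% more Mtf2 with H3K4me1 without any enhancer binding. PRC2 does occupy some poised enhancers, but we cannot separate their contribution because mass spectrometry gives us no genomic positions.

Do the other proteins help us? TFIID shows that we can recognize active promoter proteins, but says nothing about where bivalent promoter proteins will land. Jarid2 occupies largely the same Polycomb domains as Mtf2, so we expect it to follow under either explanation. A second replicate would reproduce the same ambiguity.

So we shouldn't write that Mtf2 favors enhancers, because we would run a substantial risk of mislabeling a mainly promoter-bound protein. We can write that Mtf2 and Jarid2 were recovered with both marks, slightly more with H3K4me1, a pattern compatible with PRC2 at bivalent promoters, and name our categories after the marks themselves.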